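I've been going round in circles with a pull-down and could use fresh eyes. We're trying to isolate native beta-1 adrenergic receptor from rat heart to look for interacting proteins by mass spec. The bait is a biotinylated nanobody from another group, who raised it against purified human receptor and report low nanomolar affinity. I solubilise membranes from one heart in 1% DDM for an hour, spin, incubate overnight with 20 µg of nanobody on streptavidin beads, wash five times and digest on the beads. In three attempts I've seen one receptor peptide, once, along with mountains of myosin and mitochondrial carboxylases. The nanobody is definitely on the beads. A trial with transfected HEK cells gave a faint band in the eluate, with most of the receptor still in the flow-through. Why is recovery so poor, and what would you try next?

Your main problem is probably capture, since even overexpressed receptor stays in the flow-through. Optimise in HEK cells before using more hearts.

My first suspect is receptor conformation, as beta-1 is unstable in plain DDM and many nanobodies need a particular state. Ask the other group which ligand and construct they used. Include any purification ligand they washed out, since a nanobody can still depend on that exact compound. Try 1% LMNG with 0.1% CHS, keep their ligand present throughout (10 µM isoprenaline with ascorbate for an active-state binder), bind for two hours at 4°C and wash three times quickly in 0.01% LMNG/CHS.

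Next, the nanobody may miss the rat epitope or depend on an engineered construct. Compare wild-type human and rat receptor, each with their ligand, agonist, antagonist or no ligand, blotting input, flow-through and eluate. Ligand rescue points to conformation or direct ligand contact, while human-only capture means you need another bait. If neither binds, check the nanobody against their purified protein.

Abundance will then limit you, as one heart holds perhaps tens of nanograms. Pool three to five and wash the membranes with 0.6 M KCl to remove myosin. The carboxylases are naturally biotinylated, so block the loaded beads with biotin or couple the nanobody covalently. Include an irrelevant nanobody control.

If native recovery stays poor, use tagged receptor or proximity labelling in cardiomyocytes.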